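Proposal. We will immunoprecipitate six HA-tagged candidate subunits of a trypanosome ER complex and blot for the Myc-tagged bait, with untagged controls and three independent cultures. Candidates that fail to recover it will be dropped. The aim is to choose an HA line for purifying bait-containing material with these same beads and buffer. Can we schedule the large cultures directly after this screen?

Review. This screen eliminates candidates on one all-or-nothing test. That misleads whenever some of the things sought lack the tested property. In a census of subunits it could, since genuine members sometimes co-precipitate in only one direction. Labs report mixed results, so a census would need its own check, led by native co-migration against untagged cells, with less detergent wherever a band was missing.

Here, however, you are seeking a purification handle. Recovering the bait with these beads and this buffer is the job itself. A true subunit that cannot do so is still useless for that job, and rescuing it would not change your choice.

Run the three replicates as proposed, choose the line with the best consistent recovery above background, and book the large cultures to follow.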